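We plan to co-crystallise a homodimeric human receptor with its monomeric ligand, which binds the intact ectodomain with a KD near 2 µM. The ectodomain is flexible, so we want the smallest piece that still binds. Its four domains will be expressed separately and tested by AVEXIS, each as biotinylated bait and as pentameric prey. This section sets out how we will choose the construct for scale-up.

No domain will be eliminated on its plate result. An isolated domain of a homodimeric receptor can be negative in both orientations yet bind with roughly intact affinity when immobilised for surface plasmon resonance (SPR). All four will therefore go to SPR before any longer or dimerised construct is designed.

On streptavidin chips, we will capture about 150 response units of biotinylated tag-only reference. Each domain and the intact ectodomain will occupy separate flow cells, loaded to 150 × construct mass / reference mass. Freshly gel-filtered ligand will be injected at 0.2 to 20 µM in HBS-EP, at 20 µl/min and 37°C, with regeneration between cycles. Duplicate injections must superimpose. Reference-subtracted plateaus will be fitted to R = Rmax × C / (KD + C), where C is ligand concentration and Rmax is the saturating response.

If the intact control fails, we will fix the assay. If it alone binds, we will raise fragment density and assess folding, then try adjacent pairs or forced dimers. The smallest fragment that binds saturably with near-intact affinity will enter crystallisation trials.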